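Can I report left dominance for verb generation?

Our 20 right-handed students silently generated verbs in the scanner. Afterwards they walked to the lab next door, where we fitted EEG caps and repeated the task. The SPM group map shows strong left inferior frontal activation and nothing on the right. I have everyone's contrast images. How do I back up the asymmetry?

SPM only tests voxels that are bright enough in every participant. EEG equipment worn during scanning can darken cortex below that cutoff, leaving an untested gap that resembles inactivity. Your caps went on after the scan, so they cannot have dimmed the images, and no correction for them is needed.

Use the standard approach. Define matching left and right inferior frontal regions anatomically, extract each student's average contrast value from both, and compare them with a paired t-test. Reliably larger left values support the left dominance expected for this task.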